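A C-to-T mutation can mark where a bacterial regulator has bound, if the regulator is fused to a DNA-editing enzyme. Daughters inherit these marks, yet the marked fraction can peak after about a day and then sink, probably because heavily edited cells grow poorly. Any record stored in living cells can fade if its keepers leave fewer offspring.

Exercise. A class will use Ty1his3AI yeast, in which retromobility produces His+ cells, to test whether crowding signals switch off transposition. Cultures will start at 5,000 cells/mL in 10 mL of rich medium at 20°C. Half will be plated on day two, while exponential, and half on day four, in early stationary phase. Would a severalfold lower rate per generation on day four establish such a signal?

Solution. The groups differ in how long marked and unmarked cells have competed, so unequal reproduction could pass for reduced marking. The His+ insertion matches the bacterial edit, and day four matches the overlong labelling. Apparent Ty1 rates can be roughly sixfold lower by early stationary phase, but His+ frequency also falls with doublings in fresh medium, probably because Ty1 activity carries a cost. Mobility may truly decline too, but the class could not infer a crowding signal.

Since His+ frequency is not a stable running total, test the idea at equal growth. Compare cultures with and without nutrient-replenished spent medium. Harvest each in mid-exponential phase after about eleven doublings, near 10⁷ cells/mL, and spread them straight onto histidine-free and rich plates, with no outgrowth.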